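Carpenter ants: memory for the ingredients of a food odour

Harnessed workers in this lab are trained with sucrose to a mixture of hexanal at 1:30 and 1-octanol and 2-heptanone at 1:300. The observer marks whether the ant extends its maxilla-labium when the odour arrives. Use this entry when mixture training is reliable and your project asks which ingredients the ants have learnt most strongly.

1. Prepare each ingredient at 1:3000, 1:300 and 1:30. Never omit 1:3000, which lies tenfold below the weakest training level. Stronger odours can draw a full response from a slight memory, concealing differences.
2. Verify that naive ants can learn and tell apart the ingredients at 1:3000, since an undetected odour also scores zero.
3. Pilot the range, because it is borrowed from a small body of honeybee work. Go weaker if all ingredients equal the mixture, or partway back if none works.
4. Train 30 or more workers, allowing for dropouts.
5. Test without reward from dilute to concentrated, randomising within levels to spread order effects. Reward the mixture between tests for a second at most, limiting extinction and satiation. This adds training, so assign separate groups to each level if you need to isolate concentration.
6. Retain ants still responding to the mixture, and record exclusions.
7. Follow Cochran's Q with McNemar comparisons against the mixture at 0.05/9, since scores are paired. Report proportions, and apply the ranking to this mixture only.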